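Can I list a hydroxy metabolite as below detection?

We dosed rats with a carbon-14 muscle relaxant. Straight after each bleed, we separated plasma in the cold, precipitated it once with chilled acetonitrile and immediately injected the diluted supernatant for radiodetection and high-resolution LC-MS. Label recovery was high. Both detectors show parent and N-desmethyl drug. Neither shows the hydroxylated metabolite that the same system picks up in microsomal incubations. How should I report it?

Report it as below the detection limit at the sampled times, and state that limit. A missing peak becomes doubtful when repeated extraction, drying and reconstitution could have turned a fragile hydroxy metabolite into the N-desmethyl compound, which leaves label recovery unchanged. The remedy in that case is LC-MS of fresh, barely handled plasma. You already have that measurement, because you injected immediately after a single cold precipitation. Your samples never went through a lengthy workup, so go ahead with your table.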